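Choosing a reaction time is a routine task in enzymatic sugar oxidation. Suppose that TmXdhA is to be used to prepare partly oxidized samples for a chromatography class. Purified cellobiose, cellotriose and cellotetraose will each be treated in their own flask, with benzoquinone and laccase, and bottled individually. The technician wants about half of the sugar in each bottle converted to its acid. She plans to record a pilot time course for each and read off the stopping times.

A pilot predicts a preparation when it reproduces what the enzyme will encounter. Individual time courses fail that test when several chain lengths share a vessel, where TmXdhA favors the longer chains of a given sugar more than its single-substrate behavior suggests. Here each flask holds one purified sugar in both the pilot and the preparation. No other sugar competes, and the technician's plan is sound.

She should run each pilot at the sugar concentration, enzyme doses, pH, temperature and agitation intended for its flask. Samples at 1, 3, 7 and 24 hours give a useful first outline. Calibrated chromatography supplies the remaining sugar and the acid formed, and fractional conversion is one minus the remaining concentration divided by the initial concentration.

Plotting that fraction against time locates the halfway point, with additional samples if the interval around it is too broad. She can then stop each preparative flask at the time given by its own curve.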